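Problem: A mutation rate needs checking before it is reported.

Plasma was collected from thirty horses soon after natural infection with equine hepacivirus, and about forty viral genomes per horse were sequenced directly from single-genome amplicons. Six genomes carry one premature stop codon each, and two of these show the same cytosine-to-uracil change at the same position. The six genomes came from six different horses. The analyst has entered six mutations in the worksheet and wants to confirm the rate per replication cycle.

Diagnosis: The entry is correct. Counting stop-bearing genomes goes wrong when a defective genome leaves descendants within an animal, probably by borrowing proteins from intact genomes in the same cell. One mutation then appears several times, sometimes in successive bleeds, and should be entered only once. That requires matching stops within a host. No horse here contributed more than one stop, so the matching pair represents two events.

Action: Make the routine check for host editing, which appears as excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If it is clear, keep N = 6. Obtain T by adding up the possible stop-creating single-base substitutions over every genome scored, including identical genomes. Assuming equally likely substitutions, the rate per nucleotide per cycle is 3N/T, or 18/T. For an exact 95% Poisson interval, replace N with 2.20 and 13.06.

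Limits: A stop shared by many horses would suggest a hotspot or artifact, but one pair does not establish either. The estimate may still run high, partly because reverse transcription during sample preparation adds errors.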